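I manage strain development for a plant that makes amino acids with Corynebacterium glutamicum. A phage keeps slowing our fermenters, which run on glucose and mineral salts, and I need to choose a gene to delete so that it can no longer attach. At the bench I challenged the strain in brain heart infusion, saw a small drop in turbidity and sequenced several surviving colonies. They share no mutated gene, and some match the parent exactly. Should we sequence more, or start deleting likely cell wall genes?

Do neither yet. Your broth challenge hardly killed the parent, so those colonies may never have been resistant. Medium can alter how much receptor cells expose, and sensitive cells with little of it can swamp the mutants you need.

Put your effort into finding conditions that clear the culture. Compare the broth, your production medium and a defined acetate medium with calcium and iron. Inoculate each at 10⁵ CFU/mL, with no phage or one per cell, and follow turbidity for 24 hours at 30°C. Divide the area under each infected curve by that of its control. Take a medium with a small ratio and obvious clearing, and stay with it for precultures, selection, streaking and validation.

Acetate medium makes receptor mutants selectable with LUZ24-like phages of Pseudomonas aeruginosa PAO1, whose Psl receptor is about ten times scarcer during exponential growth in LB. However, other groups have had mixed outcomes, and minimal medium is not always better. Treat your comparison as the test of whether this applies.

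Next, dilute cultures from OD600 0.5 into 90 wells, giving each 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Seal the plate and shake it for 36–48 hours. With K wells still clear and N cells per well, the frequency of mutants is −ln(K/90)/N. Tune N to bring K between 20 and 80. Should everything grow, retest the survivors, lowering N if they are resistant and reconsidering the conditions if they are sensitive.

Purify survivors of independent cultures through three streaks, confirm resistance, and compare their genomes with the parent's. Then assay free phage after ten minutes of adsorption at MOI 0.01, matching the growth phase used in selection. Resistant cells can still bind phage, so choose a gene whose mutants leave nearly all phage free and whose intact copy restores adsorption and plaques. Delete that gene, and confirm protection and yield under production conditions.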